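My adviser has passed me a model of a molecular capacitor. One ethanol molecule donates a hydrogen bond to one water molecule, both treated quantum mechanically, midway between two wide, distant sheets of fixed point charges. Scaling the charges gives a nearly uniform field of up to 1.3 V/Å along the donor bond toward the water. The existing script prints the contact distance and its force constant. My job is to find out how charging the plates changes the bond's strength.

A field can deepen a hydrogen bond's energy well while hardly moving its minimum. The printed distance could therefore miss the change, and the force constant only tells me how curved the bottom is.

So I need three optimizations per plate setting: the pair, ethanol alone and water alone. Each lone molecule stays between the charged sheets with its dipole aligned, or I would mistake its own field stabilization for binding. I'll exclude the sheets' self-energy from every total and calculate D = E_ethanol + E_water − E_pair, keeping one conformer throughout. Rising D means strengthening, with the costs of distortion and turning included.

Next I'll follow ethanol's O–H stretch relative to uncharged plates, both in the pair and alone. An increasing red shift should back up D beyond about 0.5 V/Å. Close to that field, it may suggest a gain when binding is flat or slightly weaker. That threshold comes from only a few simpler dimers, so I'll plot the shift against D for mine and believe the energy where they part.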